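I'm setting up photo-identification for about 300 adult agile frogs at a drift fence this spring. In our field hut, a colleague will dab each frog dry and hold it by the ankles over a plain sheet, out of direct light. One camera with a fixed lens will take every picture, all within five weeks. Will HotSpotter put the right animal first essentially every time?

Differences between cameras can be dismissed, as you have only one. What remains is a textured surface viewed in air. Even soft illumination reaches hollows less than ridges, and an algorithm looking for dark shapes cannot tell which are colour and which are shade.

Your colleague's grip takes care of posture, but the muscles and skin bumps will still cast shadows, masking pigment and offering false correspondences. Expect something like one true match in twenty to miss the top position, possibly more. If you looked no further, those frogs would receive second identities.

Keep the grip and put the frog under water, which removes most of the shadow and sheen that drying and shading leave. Rinse it first, then lower it briefly into a plain dish of clean, amphibian-safe water, just deep enough to cover it. Have the hind legs drawn gently back, still slightly bent, with their markings uncovered. Photograph straight down under an umbrella, without flash, when the ripples settle, and change the water whenever bubbles or debris appear.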